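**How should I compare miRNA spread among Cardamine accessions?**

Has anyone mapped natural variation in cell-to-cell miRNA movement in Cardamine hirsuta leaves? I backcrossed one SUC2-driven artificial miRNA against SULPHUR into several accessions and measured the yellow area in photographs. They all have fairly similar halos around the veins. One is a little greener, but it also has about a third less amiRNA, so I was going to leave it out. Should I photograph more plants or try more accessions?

Rebuild the reporter with an epidermal promoter such as ATML1, and keep that greener accession.

Your halos include RNA that entered sieve elements in older leaves, mainly by primary plasmodesmata, and came out in younger ones. Accessions could differ considerably in their secondary plasmodesmata and still look alike, and more photographs will not separate those routes. An epidermal source forces the RNA through secondary plasmodesmata before it reaches the chlorophyll-rich mesophyll.

Here is the order I would follow.

1. Check the promoter's specificity with a non-mobile marker. The approach has only modest support, from Arabidopsis, so do not assume that it transfers.
2. Make several single-locus lines and pick one with pale blades, green veins and good seed set. Too much amiRNA stunts plants.
3. Express tagged P19 in the mesophyll to soak up arriving duplexes. Bleaching should weaken, but not with a binding-defective control.
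4. Backcross that insertion into your accessions. Score chlorotic area over total rosette area against the donor line, looking for partly greener blades. Complete rescue is unlikely.
5. Divide mesophyll amiRNA by epidermal amiRNA in each accession. A plant can both contain less and move less, so your missing third rules nothing out. A ratio below the donor's suggests poorer movement, whereas an unchanged ratio favours a supply problem. Include hemizygous donors as a low-dose comparison.
6. Make sure that AGO1 loading matches. The ideal candidate still silences the target in its epidermis but has more target mRNA in whole leaves.
7. Immunoprecipitate the mesophyll P19. Less bound amiRNA relative to miR159 means that less is arriving.
8. Test carboxyfluorescein transfer from the top of the leaf to the underside, and count plasmodesmata between layers, where primary channels will not dilute the difference.

You may end up mapping general connectivity rather than something specific to RNA. Also, do not drop an accession because its grafts or roots behave normally, since the difference may involve only one interface.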